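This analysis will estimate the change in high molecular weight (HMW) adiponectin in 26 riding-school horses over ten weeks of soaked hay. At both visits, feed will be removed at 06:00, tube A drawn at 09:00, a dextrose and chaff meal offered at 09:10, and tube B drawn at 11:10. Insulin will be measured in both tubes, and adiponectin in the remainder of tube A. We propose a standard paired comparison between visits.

Adiponectin values from glucose test days come from plasma drawn either before or after the meal. At two hours, median HMW adiponectin across horses and ponies is roughly 20–50% higher, so mixing timings can imitate a dietary effect. Here, tube A precedes the meal and follows three hours without feed at both visits, making every value a resting one. No timing adjustment is needed. We will analyse within-horse differences in log concentration and report the geometric mean ratio with its 95% confidence interval.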